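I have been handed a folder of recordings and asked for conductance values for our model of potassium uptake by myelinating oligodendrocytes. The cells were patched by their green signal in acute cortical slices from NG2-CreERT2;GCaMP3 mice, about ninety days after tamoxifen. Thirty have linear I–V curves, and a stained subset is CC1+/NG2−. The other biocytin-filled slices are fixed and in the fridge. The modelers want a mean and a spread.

Before averaging, I need to know whose conductance this is. GCaMP3 becomes faint in mature oligodendrocytes, so whoever patched these probably passed over the myelinating ones, ninety days notwithstanding. Differentiating cells would give me the same linear curves and markers. I could easily end up building a myelin model from cells that have no myelin.

I will stain the stored slices for myelin basic protein (MBP), with 1% Triton and four nights of primary antibody. Then I will step through each fill at about 0.3 µm, avoiding projections and looking for continuity with MBP+ sheaths. I can believe a negative only if equally deep myelin nearby has stained.

The evidence for fading is only descriptive, so I also want anti-GFP on fixed sections to see whether it uncovers myelinating cells we could not see.

Only cells with confirmed sheaths go into the model. I will list the rest as differentiating (putatively premyelinating), selected by live fluorescence. If none qualifies, we need new recordings using a label proven bright in mature cells.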